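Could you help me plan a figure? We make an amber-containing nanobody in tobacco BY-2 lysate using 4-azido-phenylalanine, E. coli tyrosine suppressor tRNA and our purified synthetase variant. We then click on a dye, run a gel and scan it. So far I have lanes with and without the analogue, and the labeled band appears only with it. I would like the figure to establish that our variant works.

Build the figure around a new lane containing everything except your variant. BY-2 lysate can incorporate this analogue unaided by the engineered enzyme, apparently through plant synthetases charging your tRNA. That nanobody would click equally well and would also disappear without analogue.

1. Prepare replicate complete, variant-free and analogue-free reactions, plus a no-template blank and a nanobody reference lacking the amber codon.

2. Quantify full-length protein on an immunoblot within its linear range, since the reference has no azide site to label. Subtract the blank.

3. Divide the difference between complete and variant-free bands by the reference band. Only a reproducible increase supports your claim.

4. If the bands match, leave activity undecided. If both are nearly as strong as the reference, decrease analogue or tRNA and titrate the variant upward from none.

5. Keep the dye scan as evidence of azide incorporation.

Support for the plant route is slim and comes from reporter fluorescence, so let your new lane establish its size. For simply making labeled nanobody, it may be harmless if the analogue occupies only the intended position.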